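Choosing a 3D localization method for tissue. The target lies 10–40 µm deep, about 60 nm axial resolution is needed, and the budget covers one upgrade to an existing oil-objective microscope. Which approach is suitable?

I would add a deformable mirror to the detection path and use it for astigmatic localization. It corrects most of the spherical and tissue aberrations that spoil z fitting at 10 to 40 µm, and it generates the astigmatism too, so one purchase does both jobs. Make sure the quote includes relay optics and software that can optimize on blinking data, such as REALM.

Match the sample to the oil as closely as your dye allows, ideally at an index of 1.47 or above using a glycerol or thiodiethanol buffer, and test the blinking first. Correct at each site, then add astigmatism on top, starting from about 60 to 100 nm RMS near the coverslip. Increase it with depth, because leftover higher-order spherical aberration makes the spots rounder and costs z precision even in glycerol. Simulate the PSF for your optics to find the amplitude that keeps the calibration curve constant at each depth. Expect a usable range of roughly 0.8 µm per plane. Check the calibration at depth with embedded beads or an in situ PSF method such as INSPR, because any mismatch with the coverslip curve will distort z.

Check what your 60 nm means. A localization precision of 60 nm is realistic, but true resolution of 60 nm requires about 25 nm precision, which is demanding at 40 µm. You will need several thousand photons per event, a bright dye such as Alexa Fluor 647, low background and drift correction.

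A silicone immersion objective with a correction collar is the better purchase if you already have 3D optics, your tissue is fairly uniform and near index 1.40, or nobody can maintain a mirror. Biplane detection is a reasonable cheaper choice for well-matched samples at the shallow end, though it corrects no aberrations. A cylindrical lens alone is unlikely to meet your target throughout that range.

Before buying, ask for a demonstration on your own tissue at 40 µm, and measure z scatter on beads dimmed to single-molecule brightness. If the target need not stay in thick tissue, cutting 5 to 10 µm sections and adding a cylindrical lens is much the easiest route.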